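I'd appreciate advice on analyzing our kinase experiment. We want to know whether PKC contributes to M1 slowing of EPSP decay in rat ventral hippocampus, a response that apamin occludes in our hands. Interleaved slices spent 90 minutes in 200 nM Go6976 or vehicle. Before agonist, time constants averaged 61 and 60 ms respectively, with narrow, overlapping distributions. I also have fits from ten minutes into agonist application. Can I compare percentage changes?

Yes, calculate 100 × (τ_agonist/τ_baseline − 1) for every neuron, then estimate the group difference with its confidence interval. A smaller increase in Go6976 supports PKC involvement.

Percentages mislead when pretreatment itself lengthens the EPSP. CK2 blockers such as TBB can do that, masking continued SK inhibition and making direct current recordings necessary. Your groups start at essentially the same raw value, so the agonist has comparable room to work and your analysis is appropriate. Experience varies across laboratories, so keep checking those starting values as you add slices.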